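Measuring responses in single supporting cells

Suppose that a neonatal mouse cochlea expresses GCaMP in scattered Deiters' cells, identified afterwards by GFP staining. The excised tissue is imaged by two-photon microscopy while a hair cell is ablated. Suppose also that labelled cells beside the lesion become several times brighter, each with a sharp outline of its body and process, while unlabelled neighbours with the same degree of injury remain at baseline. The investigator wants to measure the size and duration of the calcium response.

These transients can be read as calcium. Doubt arises when the signal is dim or diffuse, because excised mouse cochlea can brighten after damage without any indicator, for about as long as an averaged GCaMP response. Here, however, the light is strong and follows the expressing cells, and equally injured neighbours stay flat. Intrinsic brightening would not select cells according to whether they carry GCaMP. Outline each labelled cell, take its mean pre-ablation fluorescence as F0, and calculate (F − F0)/F0. Report the peak and duration as that cell's calcium response.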